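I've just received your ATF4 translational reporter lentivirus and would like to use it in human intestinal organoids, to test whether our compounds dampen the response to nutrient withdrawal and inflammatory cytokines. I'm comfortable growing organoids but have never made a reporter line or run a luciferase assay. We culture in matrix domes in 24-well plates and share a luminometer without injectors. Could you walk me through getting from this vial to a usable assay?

Make a stable pool and use a glow assay, which needs no injectors.

1. Store virus at −80°C. Confirm its luciferase, selection marker and your lentiviral biosafety approval.
2. Dissociate with TrypLE. Spinoculate three virus dilutions (600 g, one hour, 32°C) with 8 µg/mL polybrene and 10 µM Y-27632.
3. Incubate four hours and re-embed, keeping Y-27632 for three days.
4. Select until untransduced controls die, then expand and freeze.
5. Seed fragments in 5 µL domes in white 96-well plates, in quadruplicate.
6. After three days, pilot 4 to 24 hour treatments, including vehicle and 300 nM thapsigargin with and without 200 nM ISRIB. Wash thoroughly before starvation.
7. Add matching lytic reagent, shake ten minutes and read.
8. Check each stress, with and without inhibitor, against an ATF4 blot at the same time point. Agreement under thapsigargin may not carry over.

Measure viability in parallel, and confirm hits by ATF4 blot. Starvation may induce the reporter weakly and limit luciferase synthesis, so partial inhibition can look complete.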